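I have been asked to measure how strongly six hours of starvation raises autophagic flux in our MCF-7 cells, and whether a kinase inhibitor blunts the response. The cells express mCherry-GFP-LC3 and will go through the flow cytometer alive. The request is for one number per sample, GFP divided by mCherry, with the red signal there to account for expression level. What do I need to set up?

My main worry is the denominator. In MCF-7 cells starved for six hours, mCherry can drop nearly as far as GFP, and division removes whatever proportional loss they share. I could have a healthy response and report almost none. Several autophagy drugs also push both colours the same way, so the inhibitor could look inactive when it works.

Labs do not all get the same result with this reporter, so I will first find out what our cells do. I need fed and starved cultures, each with and without 0.1 μM bafilomycin A1, read at six hours. I will plot green, red and their ratio side by side. If red holds steady, the requested ratio will do, provided I look at both colours again when the inhibitor goes in. If red falls enough to flatten the ratio and bafilomycin prevents that fall, each colour needs its own score.

For that, I will take these steps.

1. I will give every treatment in parallel to cells expressing mCherry-GFP without LC3, a reasonable way to allow for nonspecific fluorescence shifts.
2. I will pair starved cells with fed cells to measure starvation, and inhibitor-treated starved cells with vehicle-treated starved cells to measure the drug.
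3. For each line and colour, I will divide the treated mean intensity by its control mean.
4. I will calculate the score as 1 − (LC3 fraction ÷ no-LC3 fraction).

A positive score means less signal remains than in the control. An inhibitor that preserves the reporter during starvation should therefore score negative.

Could I save the extra work by dividing within each cell? That would reduce expression noise, but the shared loss would still cancel. I will book the four-condition pilot first and start growing the line without LC3 alongside it.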